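How much does a band in the right place prove? A long PCR fragment can run as expected and still assemble poorly into a plasmid in yeast. Some copies probably lack their ends, a change too slight for a routine gel to show. In general, whatever a separation fails to distinguish is counted as the thing we hoped to see.

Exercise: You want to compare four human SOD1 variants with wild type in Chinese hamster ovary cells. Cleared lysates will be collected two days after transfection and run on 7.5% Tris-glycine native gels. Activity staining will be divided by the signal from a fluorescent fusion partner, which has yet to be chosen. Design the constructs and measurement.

Solution: Here too, position is the only evidence of what produces a signal, and the lysate also contains hamster SOD1. In the PCR case, defective molecules probably pass for good ones. Here a working host enzyme could cover for a defective variant, making it seem nearly normal. Since the intruder comes from the cells, remaking the same fusion cannot help. Its band must move.

Mass alone will not predict native migration. In mouse NSC-34 lysates on this gel, SOD1-EGFP runs too close to host SOD1 to quantify accurately, whereas SOD1-tdTomato separates. Hamster cells may behave similarly, but need testing.

Start with tdTomato, leaving EGFP for imaging and denaturing blots. Run untransfected cells and an inactive G85R fusion, and overlay the fluorescence scan on the activity stain. Quantify only if both lack clearing wherever the fusions run. Otherwise, change the gel percentage or running time and retest.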